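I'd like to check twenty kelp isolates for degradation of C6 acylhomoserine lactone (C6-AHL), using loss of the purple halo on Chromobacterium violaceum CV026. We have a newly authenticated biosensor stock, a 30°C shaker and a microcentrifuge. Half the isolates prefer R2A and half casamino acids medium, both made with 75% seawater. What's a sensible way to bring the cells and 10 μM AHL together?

People usually ask first whether the biosensor stock has deteriorated, but yours is newly authenticated. Think instead about what accompanies the cells into the reaction. When a blank result counts as positive, anything carried along that can blank the test is indistinguishable from the activity you want.

Both your media can do that: a day's incubation without bacteria is enough to lose the halo. Dose the cultures directly and all twenty could look like degraders. We don't know the cause, so buffered medium isn't a dependable answer.

Let each isolate grow in the medium it prefers, then spin down 0.5 mL and rinse the pellet with phosphate-buffered saline (PBS). Take it up in 0.5 mL of PBS with 10 μM C6-AHL and shake overnight at 30°C. Put cell-free PBS, with and without AHL, through the same incubation. Load equal volumes of supernatant, and read the isolates only if the AHL control is plainly purple.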